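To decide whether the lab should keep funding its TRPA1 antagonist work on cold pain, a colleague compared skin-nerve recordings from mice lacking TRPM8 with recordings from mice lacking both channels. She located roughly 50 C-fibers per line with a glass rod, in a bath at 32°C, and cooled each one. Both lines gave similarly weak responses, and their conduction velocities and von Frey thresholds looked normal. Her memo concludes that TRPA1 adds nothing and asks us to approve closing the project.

The decision should wait, because the lines could differ in fibers she never sampled. Fifty units can miss a class as large as about 6% of the population. If scarce, strong responders survive the first deletion but not the second, her two samples would still look alike. Normal velocities and von Frey thresholds offer no reassurance, since such fibers can be ordinary on both measures.

She should add a cold search in both lines. With the bath at 33–35°C and fast flow, she should sweep a small ice cube above the corium without contact and listen for immediate, brisk discharge. Each spot should be isolated as a single unit, rewarmed, cooled to about 7°C over 60 seconds and probed mechanically. She needs at least 100 filaments per line, with incidence reported as positive filaments over all those tested.

Responder percentages should still come only from rod-found units, and she should record some from the warmer baseline to compare firing between searches. Any depletion will rest on few fibers, so it needs confirming with a channel blocker before it guides funding.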